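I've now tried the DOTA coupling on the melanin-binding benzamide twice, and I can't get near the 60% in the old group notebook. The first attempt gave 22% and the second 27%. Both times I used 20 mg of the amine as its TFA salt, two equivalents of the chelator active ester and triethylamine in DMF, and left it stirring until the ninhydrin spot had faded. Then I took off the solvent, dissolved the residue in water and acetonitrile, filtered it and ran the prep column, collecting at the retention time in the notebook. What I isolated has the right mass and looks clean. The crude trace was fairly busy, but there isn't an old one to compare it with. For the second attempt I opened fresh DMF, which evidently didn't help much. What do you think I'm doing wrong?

My best bet is that the coupling works, but much of your product is in those other crude peaks. The amine disappears, and you only collect at one retention time. Run LC-MS on the crude, including a late wash, before changing the conditions.

- Check which active ester you used. The nitrophenyl reagent can leave extra nitrophenyl groups on DOTA, giving later peaks at +121, +242 and +363. If you see them, heat an aliquot of the reaction at 70 °C for 3 hours to cleave them, before evaporating off the base. If they collapse into product without degradation, treat the batch. For evaporated crude, try aqueous acetonitrile at pH 11 to 12 with NaOH for 30 to 60 minutes, then acidify.
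- Product may be staying on the filter or eluting with the injection front. Check both, and load in as little acetonitrile as possible.
- Coupling may be incomplete, since ninhydrin is only a rough guide. If amine remains, use 8 to 10 equivalents of base to cover the TFA and DOTA's acids.
- Metal complexes, such as iron at +53, can split the product peak. Use metal-free water and plastic spatulas.

Keep any old side fractions, as they may be recoverable, and ask the notebook's author about unrecorded workup steps and whether the 60% included salts. If you find two benzamides on one DOTA, or nothing helps, couple DOTA tris-tert-butyl ester with HATU and deprotect with TFA.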